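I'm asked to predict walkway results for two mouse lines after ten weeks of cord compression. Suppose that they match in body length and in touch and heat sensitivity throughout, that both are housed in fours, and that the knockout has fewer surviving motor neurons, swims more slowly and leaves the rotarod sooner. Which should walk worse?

Gait has more than one input, and a score like that misleads when groups differ in the unwanted one. Heat-set protein gels can test soft, probably from trapped air, and be blamed for a weak network.

The equivalent here would be pain. A more sensitive line may guard its paws and look weaker despite better motor capacity, which is why swimming and endpoint rotarod can overrule gait. But that reversal needs a difference in sensitivity, and these lines have none. Their performance also points the same way as their neuron counts.

I expect shorter strides and a wider stance in the knockout. I'll run the usual walkway comparison and report such a difference as a motor deficit.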